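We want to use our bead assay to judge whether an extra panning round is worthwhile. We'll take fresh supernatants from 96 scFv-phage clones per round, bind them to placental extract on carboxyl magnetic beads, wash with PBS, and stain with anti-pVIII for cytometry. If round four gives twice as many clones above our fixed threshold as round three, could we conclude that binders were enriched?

Best answer: You would be comparing two populations by a signal that depends on how much each member makes as well as how well it binds. Whenever stray material gets labelled along with properly bound material, a shift in output can imitate a shift in quality.

Panning includes amplification, which can favour clones that produce more phage. After an early PBS wash, even nonbinding phage stain strongly at around 10^10/mL. Your doubling could thus mean more binders, more high producers, or both, and you might credit a round that added nothing useful.

To make the counts easier to interpret, put anti-pVIII into the bead and phage mixture before washing. Background can then stay nearly level from 10^8 to 10^10/mL, probably because suspended phage act as a sink for extra antibody, and real binders still show. Use 1 µg/mL for an hour with shaking, then spin, wash once and add secondary. Verify the flat baseline with a dilution series of phage lacking scFv, run with and without the early wash. Yield still affects how bright true binders are, so titre the hits from both rounds and confirm them on sections before claiming enrichment.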